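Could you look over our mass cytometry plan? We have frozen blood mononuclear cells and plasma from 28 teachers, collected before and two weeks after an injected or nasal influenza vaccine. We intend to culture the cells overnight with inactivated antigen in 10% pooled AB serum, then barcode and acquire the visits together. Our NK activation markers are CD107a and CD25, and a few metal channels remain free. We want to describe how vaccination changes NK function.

Test the plasma and the cells separately. Pooled adult serum contains influenza IgG that already supports CD107a and CD25, so expect little change in either with serum fixed, whatever the instrument.

For antibody effects, put each teacher's pre- and post-vaccination plasma on the same baseline cells with split antigen for six hours, and compare CD107a. Analyze each vaccine separately. Plasma can raise CD107a after injection, though decreases also occur, and no rise is expected after nasal vaccination.

For cellular effects, give IFN-γ a channel. It depends on IL-2, whereas CD25 depends on IgG and type I interferon but not detectably on IL-2. Pass half your serum lot through protein G, confirming roughly 95–98% depletion by influenza ELISA. Culture both visits for 18 hours in 10% intact or depleted serum, with and without antigen, adding monensin and brefeldin A at hour 15. Subtract unstimulated controls, then subtract baseline within each medium. Stratify by cytomegalovirus serostatus, since seropositive donors show little boost.

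Findings differ between laboratories, so first confirm that depletion lowers CD107a and CD25 while sparing IFN-γ.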